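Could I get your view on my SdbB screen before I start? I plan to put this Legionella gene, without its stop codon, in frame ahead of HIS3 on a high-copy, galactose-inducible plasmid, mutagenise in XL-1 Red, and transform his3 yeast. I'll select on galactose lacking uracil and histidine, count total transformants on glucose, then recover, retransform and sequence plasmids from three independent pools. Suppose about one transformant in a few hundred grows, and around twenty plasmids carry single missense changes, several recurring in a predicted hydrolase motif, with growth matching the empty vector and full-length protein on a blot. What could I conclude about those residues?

Let's first ask what a colony has to do. It must escape SdbB toxicity while still making the downstream His3, so the selection disfavours stops, frameshifts and lost expression. One worry is that attaching His3 could itself disable SdbB. If it did, though, unmutated plasmids would support growth, and we would see colonies from a large share of transformants. We see only one in a few hundred, with changes recurring in one motif. The starting fusion is evidently still toxic, so that worry doesn't hold.

Next we ask whether something other than the sequenced change permits growth. XL-1 Red mutates the whole plasmid, and yeast can acquire suppressors. Retransformation deals with host suppressors, while growth without histidine and full-length protein on the blot argue against lost expression. A backbone mutation might explain an odd isolate, but it wouldn't concentrate coding changes in a hydrolase motif, especially if they recur across independent pools.

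Finally, a substitution can spoil folding or localisation without touching catalysis. Full-length protein and working His3 don't prove that the SdbB portion folds properly. That is a realistic explanation for some hits, particularly buried residues or changes to proline, and it limits what we can say about mechanism while leaving the loss of function intact.

We can therefore conclude that these residues are important for SdbB's inhibition of yeast growth, since the recovered substitutions abolish it without truncating or eliminating the protein. The cluster strongly supports the predicted motif being functional and suggests that hydrolase activity underlies the toxicity. Hits at the predicted nucleophile or its catalytic partners are the best active-site candidates. Calling them catalytic would take an activity assay with folded mutant protein, and their role during Legionella infection remains a separate question.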